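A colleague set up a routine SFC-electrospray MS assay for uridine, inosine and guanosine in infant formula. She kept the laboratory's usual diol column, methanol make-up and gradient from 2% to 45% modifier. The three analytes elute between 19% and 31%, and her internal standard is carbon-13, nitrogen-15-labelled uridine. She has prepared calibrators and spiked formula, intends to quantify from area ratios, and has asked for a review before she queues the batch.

The gradient can stay as written. A low start causes trouble when a peak used in the calculation elutes while the mobile phase is still mostly CO2, with only a few percent modifier. The spray can pulse in that region, and an internal standard eluting there passes its erratic area into every result. The remedy in that case is to begin a few points below the level the first analyte needs.

Here the standard is labelled uridine, which elutes with uridine, at 19% modifier or above. Nothing she integrates reaches the source during the opening part of the run. Raising the start might save time, but there is no early standard to rescue, so she should proceed in the ordinary way.

1. Add the same amount of labelled uridine to every calibrator, control and sample before extraction.
2. Equilibrate the column at the usual 2%, and run a blank to check for interference.
3. Inject spiked formula about six times. Confirm that the peaks are resolved and that the areas and ratios meet the laboratory's normal precision limits.
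4. Run the calibrators and fit the analyte-to-standard area ratio against concentration for each compound. Follow the highest calibrator with a blank to check for carryover.
5. Run the samples with controls spaced through the batch. Check spike recovery for all three compounds, allowing for what the formula already contains, since the standard matches only uridine exactly.
6. For a linear fit, calculate concentration as (ratio − intercept) / slope, and apply the dilution factor.

If those routine checks pass, she can report the results.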